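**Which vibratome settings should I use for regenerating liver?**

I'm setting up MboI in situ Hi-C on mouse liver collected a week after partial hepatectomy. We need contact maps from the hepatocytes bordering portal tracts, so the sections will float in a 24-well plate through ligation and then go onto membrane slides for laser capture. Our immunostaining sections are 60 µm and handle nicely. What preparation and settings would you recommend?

**Best answer:** Set the thickness to 8–10 µm, and start at 0.5 mm/s with 0.75 mm amplitude in ice-cold PBS. Your 60 µm sections would stay intact but digest badly. MboI needs tissue about one nuclear diameter thick, even when both sides are exposed.

Thin liver is tougher than you might expect if you fix small blocks in 1% paraformaldehyde at 17°C for 4 h, then quench with glycine. Less than 3 h leaves it too soft to cut.

There is no need to soften the chemistry either. After 20 min of lysis on ice with 0.2% Tween-20, use 1.2% SDS (65°C, 1 h) and 1% Triton X-100 (37°C, 15 min). Continue with MboI (37°C, overnight), biotin fill-in (37°C, 2 h) and ligation (25°C, 8 h).

The thickness limit hasn't been widely tested, so compare a few thicknesses on a gel. Look for a downward smear after digestion and a crisp high band after ligation. Use MboI itself, because micrococcal nuclease performs well on thicker sections and would falsely reassure you.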